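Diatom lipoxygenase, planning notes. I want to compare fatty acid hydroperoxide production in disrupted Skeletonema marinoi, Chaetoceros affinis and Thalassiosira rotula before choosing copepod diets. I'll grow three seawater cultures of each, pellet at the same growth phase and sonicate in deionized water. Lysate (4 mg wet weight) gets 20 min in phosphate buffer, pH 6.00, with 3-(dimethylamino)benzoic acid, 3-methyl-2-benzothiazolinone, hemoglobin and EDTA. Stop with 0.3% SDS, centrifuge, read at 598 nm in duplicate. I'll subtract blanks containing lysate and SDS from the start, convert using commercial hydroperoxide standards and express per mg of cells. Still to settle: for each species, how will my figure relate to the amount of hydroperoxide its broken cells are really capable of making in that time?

The colour forms when hemoglobin uses a hydroperoxide to couple the two dye precursors. It therefore counts only hydroperoxide that reaches hemoglobin. Pure standards have no other fate, but in broken diatoms hydroperoxides are short-lived intermediates. Skeletonema marinoi and Thalassiosira rotula cleave them into polyunsaturated aldehydes, and all three species convert them into products such as hydroxy acids and epoxyalcohols. A competing route only as fast as hemoglobin would halve the signal. That is plausible, since these products appear within minutes of wounding, and the loss should differ in Chaetoceros affinis, which makes essentially no such aldehydes.

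Timing adds to the shortfall. Lipid breakdown begins at sonication, and no fatty acid is supplied, so part of the burst and its substrate may be spent before the assay begins. Any colour that preformed hydroperoxide gives in the SDS blank is then subtracted.

The pH matters because the lysate must make its product in the same buffer used to detect it. A pH of 6 suits the colour chemistry and many plant lipoxygenases, but it is about two units below seawater. An enzyme with a neutral or alkaline optimum could readily lose severalfold activity there, as could the lipases supplying it. These species have different lipoxygenases, so equal suppression cannot be assumed, and neither the blanks nor the standards correct for it.

The figures will most likely underestimate capacity by a different factor for each species, possibly making an active species appear nearly inactive and changing the ranking. Which suffers most requires a test. Before choosing diets, fresh lysates should be compared at pH 6 and about 8.2, with colour developed separately, early time points and a hydroperoxide spike to measure recovery. Oxygen uptake with added eicosapentaenoic acid would provide a check much less affected by downstream consumption.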